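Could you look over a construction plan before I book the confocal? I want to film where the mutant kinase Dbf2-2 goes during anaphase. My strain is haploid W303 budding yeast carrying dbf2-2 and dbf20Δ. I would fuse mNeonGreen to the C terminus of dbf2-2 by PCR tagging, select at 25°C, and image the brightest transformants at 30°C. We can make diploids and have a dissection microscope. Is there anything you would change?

Test the fusion in a diploid first. In W303 dbf20Δ cells, a different C-terminal tag, the miniAID degron, makes dbf2-2 lethal without induction, mainly because too little Cdc14 phosphatase leaves the nucleolus. Whether mNeonGreen does this is unsettled. If it does, your haploid transformation will lose the very cells you want.

1. Build a diploid homozygous for dbf2-2 and dbf20Δ and heterozygous for CDC14-TAB6-1. This dominant allele loosens Cdc14 anchoring and restores efficient growth to the miniAID strain.
2. Tag one dbf2-2 copy.
3. Dissect tetrads on glucose at 25°C, using untagged siblings as viability controls.
4. Genotype the survivors and infer the genotypes of dead spores.

If tagged spores with normal CDC14 grow well, including at 30°C in your imaging medium, film those. If they need CDC14-TAB6-1, keep it and put it in every control, because it deregulates Cdc14 during the stage you are filming. If tagged spores die with either CDC14 allele, move the fluorescent protein to another position.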